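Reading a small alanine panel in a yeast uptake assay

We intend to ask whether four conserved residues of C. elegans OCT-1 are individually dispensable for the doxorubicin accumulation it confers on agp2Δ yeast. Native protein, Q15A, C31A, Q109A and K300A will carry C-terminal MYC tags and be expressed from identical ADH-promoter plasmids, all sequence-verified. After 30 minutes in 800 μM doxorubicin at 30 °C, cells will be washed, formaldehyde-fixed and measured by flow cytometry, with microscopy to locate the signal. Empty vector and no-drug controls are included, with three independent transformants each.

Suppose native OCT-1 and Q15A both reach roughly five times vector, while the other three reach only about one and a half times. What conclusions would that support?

The useful comparison is the accumulation that OCT-1 adds above the vector baseline. Native protein and Q15A each add about four units, taking vector as one, while C31A, Q109A and K300A each add about half a unit. Those three therefore retain roughly an eighth of the OCT-1-dependent signal, assuming autofluorescence has been subtracted using the no-drug samples. Whether that remainder really exceeds vector depends on the spread among your transformants.

An alanine substitution could lower accumulation by making the protein less abundant or less stable, and identical promoters do not guarantee identical protein levels. That would matter if you were claiming that these residues bind doxorubicin or take part in the transport step. Your question, however, is whether each is dispensable for the accumulation OCT-1 confers. A residue needed to keep the protein folded, or to get it to the plasma membrane, is still needed for that outcome. Reduced abundance would explain why a mutant fails without reversing the finding that it fails. The MYC tags will let you explore that later if the mechanism becomes of interest.

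Differences unrelated to the substitutions are well covered. The constructs are sequence-verified and share their vector and tag, independent transformants guard against an odd clone, and all samples receive the same drug exposure, washing and fixation. Microscopy will show whether the fluorescence is inside the cells.

The results would support the conclusion that Q15 is dispensable under these conditions, since replacing it with alanine leaves accumulation essentially at the native level. C31, Q109 and K300 are each needed for normal OCT-1-dependent doxorubicin accumulation in agp2Δ yeast, with alanine at any one of these positions removing roughly 85 to 90% of the increase over vector.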